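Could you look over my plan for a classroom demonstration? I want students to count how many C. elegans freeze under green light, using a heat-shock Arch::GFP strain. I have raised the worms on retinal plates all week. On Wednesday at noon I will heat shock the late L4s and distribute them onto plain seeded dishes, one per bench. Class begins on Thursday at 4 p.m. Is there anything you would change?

Yes, keep them on retinal plates in the dark until Thursday noon, and distribute them then. On your schedule, expect almost none to freeze, even if they glow. Spare retinal seems to last only around 6 hours, while newly induced Arch takes around 12 to work fully. Feeding must overlap with the protein, which then stays usable for at least a day. If worms end up on plain dishes early, give them 3 hours on retinal before class. The evidence for these times is slim, so rehearse with always-fed and never-fed worms.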